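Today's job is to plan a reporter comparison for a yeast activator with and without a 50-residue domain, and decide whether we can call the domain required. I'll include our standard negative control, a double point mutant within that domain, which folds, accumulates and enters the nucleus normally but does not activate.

I'd hesitate if the big deletion were my only evidence, since such cuts can disable an activity located in an intact neighbor. But our point mutant already loses activation through changes inside the domain. Its length is unchanged, and its folding, abundance and location are normal, so the requirement doesn't rest on the deletion. There's no need for extra mapping. I'll run wild type, both mutants and empty vector, and if the deletion is inactive as expected, I'll report the domain as required for activating this reporter.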